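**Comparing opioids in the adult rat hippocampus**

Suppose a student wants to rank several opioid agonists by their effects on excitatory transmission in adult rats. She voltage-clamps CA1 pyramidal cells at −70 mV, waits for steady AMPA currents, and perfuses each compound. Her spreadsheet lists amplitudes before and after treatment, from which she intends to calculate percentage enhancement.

Such amplitudes come from dialysed cells, where polyamine loss can enlarge currents and mask potentiation, even at −70 mV. She should therefore record with 100 µM spermine in the pipette. Tianeptine and δ agonists can then enhance currents independently of GABA-A disinhibition, apparently by lifting postsynaptic polyamine block.

Because the evidence is mixed and chiefly from young mice, she should alternate spermine-containing and spermine-free pipettes, following amplitudes from break-in. Her µ agonists also need field recordings with and without GABA-A blockade. Their direct action is contested, as some only disinhibit even in undialysed tissue.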